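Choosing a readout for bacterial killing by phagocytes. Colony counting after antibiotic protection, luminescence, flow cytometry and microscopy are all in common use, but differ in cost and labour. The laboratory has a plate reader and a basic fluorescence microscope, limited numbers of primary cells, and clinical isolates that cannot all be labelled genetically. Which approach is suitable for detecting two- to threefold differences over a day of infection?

Use colony counting after antibiotic protection, scaled down to 96-well plates. It needs no labelling, uses few cells and can resolve two- to threefold differences with adequate replication.

Start with about 50,000 cells per well in triplicate at an MOI of 5 to 10. Allow 30 minutes for uptake, wash, apply gentamicin at 50 to 100 µg/ml for an hour, then maintain at about 10 µg/ml, having confirmed each isolate's susceptibility. Lyse in 0.1% Triton X-100 immediately after the high dose and at about 4 and 24 hours, then spot plate the dilutions. Compare log changes from the first sample within each donor, allowing roughly five or six donors for a twofold effect.

Bacteria leaving macrophages alive die in the gentamicin, which could mimic a killing difference this small. To check, wash and switch to antibiotic-free medium for the last two hours, then plate the supernatant too. Shorten that window if timed plating of cell-free supernatant shows growth.

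The other methods have narrower uses:

- Microscopy of parallel DNA-stained wells is the best companion, since it reveals host cell loss that would otherwise look like killing.
- Luminescence suits frequent readings of strains you can label, but reflects metabolism as well as numbers.
- Flow cytometry measures uptake of dye-labelled bacteria well, but reports viability poorly and needs more cells.

If plating becomes limiting, time the regrowth of lysates in your plate reader against a standard curve for each isolate, accepting lower precision. For neutrophils, use a one- to three-hour assay of total surviving CFU without antibiotic instead.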